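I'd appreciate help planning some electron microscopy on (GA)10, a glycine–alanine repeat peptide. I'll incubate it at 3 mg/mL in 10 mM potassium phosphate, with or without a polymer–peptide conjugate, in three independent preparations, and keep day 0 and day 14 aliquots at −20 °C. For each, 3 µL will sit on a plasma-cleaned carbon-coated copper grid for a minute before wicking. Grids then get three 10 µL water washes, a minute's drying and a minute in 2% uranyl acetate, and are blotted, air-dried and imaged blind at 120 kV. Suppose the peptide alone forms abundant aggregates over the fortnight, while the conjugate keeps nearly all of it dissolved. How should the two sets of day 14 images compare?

Negative staining was developed for particles such as viruses and protein assemblies, and it relies on their sticking to carbon, surviving washing and excluding stain. I would expect glycine–alanine aggregates to qualify, since they are poorly soluble, β-sheet-rich structures that should withstand brief rinses. Dissolved peptide, at roughly 1.3 kDa, is too small to resolve and will mostly wash away.

My first concern is phosphate, which can dry into crystals or precipitate with uranyl ions. To obscure the comparison, those deposits would need to be plentiful and resemble peptide. Here the buffer is only 10 mM, and wicking and three water washes precede both drying and staining, so very little should remain. Any residue would also affect both groups and tend to look dense and granular, unlike pale, stain-outlined peptide.

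I also wonder whether freezing could concentrate the dissolved peptide enough to aggregate it. It would have to overwhelm the conjugate's protection to erase the difference, and the identically frozen day 0 aliquots should expose an effect that large.

Finally, the conjugate might form assemblies of its own. These should be small and fairly regular compared with bulk aggregates, and a conjugate-only grid would identify them.

I therefore expect the day 14 peptide-only grids to show abundant aggregates, probably clustered fibrillar, ribbon-like or sheet-like material. The conjugate grids should show far fewer large deposits, with mostly clear background and possibly small conjugate assemblies. I would read that as a sound qualitative difference, without converting grid coverage into a percentage aggregated.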